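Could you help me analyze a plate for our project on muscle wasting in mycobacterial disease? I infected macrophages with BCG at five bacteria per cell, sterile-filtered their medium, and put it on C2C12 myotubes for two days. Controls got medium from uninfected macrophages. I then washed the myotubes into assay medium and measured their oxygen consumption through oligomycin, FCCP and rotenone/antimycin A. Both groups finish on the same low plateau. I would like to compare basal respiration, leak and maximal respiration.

Oxygen consumption remaining after rotenone/antimycin A can serve as background for the whole trace, provided the injections have not changed it. That assumption can fail in heavily infected macrophages, where FCCP followed by the inhibitors can raise the final rate, probably by provoking an oxidative burst. Such cells need a background from wells spared FCCP.

Your assay wells contain myotubes. The macrophages and bacteria stayed behind when you filtered the medium, and your low, matching plateaus fit an ordinary background. Go ahead with the standard analysis.

1. Normalize the rates, for example to nuclear count, since wasting may alter protein content.
2. Use each well's minimum after rotenone/antimycin A as its background.
3. Subtract that from the last baseline rate for basal respiration, from the oligomycin minimum for leak, and from the FCCP peak for maximal respiration.
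4. Average replicate wells, and compare treatments across independent batches of conditioned medium.

You can keep the same plate layout for those repeats.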